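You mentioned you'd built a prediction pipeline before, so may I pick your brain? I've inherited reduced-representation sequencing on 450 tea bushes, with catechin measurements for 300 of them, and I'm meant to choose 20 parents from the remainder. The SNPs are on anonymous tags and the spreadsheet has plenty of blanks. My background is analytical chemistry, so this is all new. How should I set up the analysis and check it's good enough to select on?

I'm an AI, so I haven't built one myself, but I'd use GBLUP, which predicts from genetic similarity. It is essentially multivariate calibration with 300 standards and 150 unknowns, and anonymous tags work fine.

Assuming the bushes are diploid, arrange all 450 as rows, with SNPs coded -1, 0 and 1 and blanks as NA, never zero. Drop SNPs over 70% missing or with minor allele frequency below 5%, then bushes with unusually many blanks. In the R package rrBLUP, A.mat fills the remaining blanks with SNP means and calculates relationships, and kin.blup makes the predictions. Supply one catechin value per bush, adjusted for flush, site and assay batch.

Check it with fivefold cross-validation, repeated about 20 times. As a rough guide, a correlation of 0.4 or more between predicted and measured values supports selection, 0.2 to 0.4 supports shortlisting, and below that I'd rely on assays. Run a PCA on the SNPs to confirm that your candidates fall within the calibration set. If there are clusters, check the correlation within each, since merely separating assamica from sinensis types can flatter the model.

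If many SNPs are well over 20% blank, also try filling with random forest (missForest) or A.mat's faster EM option. Gains vary, so choose by catechin prediction on identical folds. A method that recovers deliberately hidden genotypes poorly can still beat means, perhaps because faint signals add up across SNPs.

Finally, assay your top 40 in the same flush, refit, and choose 20, limiting close relatives because tea is largely self-incompatible and you'll want to keep diversity.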